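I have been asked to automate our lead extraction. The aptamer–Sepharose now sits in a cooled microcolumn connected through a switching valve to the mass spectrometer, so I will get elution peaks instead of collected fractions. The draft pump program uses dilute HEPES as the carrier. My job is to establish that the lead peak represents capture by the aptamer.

I should make the carrier and sample medium 5 mM MgCl₂, pH 6.0, at 4 °C. With HEPES alone, I could get a handsome peak from almost any DNA, because divalent metals cling to the backbone and support. New plumbing will not suppress that. I'll start with a 5 mL carrier wash per 30 mg of sorbent, monitor cadmium and cobalt too, and repeat on a poly-T column. Performance under continuous flow needs checking, so I want those metals washed out and the control's lead peak many times smaller.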